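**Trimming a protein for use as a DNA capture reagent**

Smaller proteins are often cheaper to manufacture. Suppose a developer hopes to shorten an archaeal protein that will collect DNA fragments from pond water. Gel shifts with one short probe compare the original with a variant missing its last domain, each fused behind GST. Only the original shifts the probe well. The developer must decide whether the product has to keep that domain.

Rejecting the smaller variant now might discard a good reagent. GST could be covering its remaining grip on DNA, while the original tolerates the same fusion by holding on through the extra domain.

Cleave GST from both, purify it away, and remeasure. Failing that, tag both at the opposite terminus. Use probes of 20, 40 and 60 bp, because short DNA can hide contacts and even invert the ranking. Compare the variant's dissociation constant with the original's at every length, and base the design on the tag-free pair wherever available.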